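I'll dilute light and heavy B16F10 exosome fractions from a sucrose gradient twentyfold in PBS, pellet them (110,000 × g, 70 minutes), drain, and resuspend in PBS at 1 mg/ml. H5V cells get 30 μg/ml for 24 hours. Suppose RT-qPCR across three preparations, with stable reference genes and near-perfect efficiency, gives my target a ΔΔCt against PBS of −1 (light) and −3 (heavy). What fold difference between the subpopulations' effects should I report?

With near-perfect efficiency, each cycle represents a doubling, so I get twofold induction for the light fraction and eightfold for the heavy fraction.

Could carryover explain that gap? The heavy fraction starts with more sucrose, which the PBS control lacks. Starting from roughly 1.5 M, the twentyfold dilution leaves about 75 mM. If residual liquid makes up roughly a tenth of the resuspended pellet, the further 33-fold dilution onto cells leaves around 0.2 mM. Even with no removal at the pelleting step, it would be only about 2 mM. An osmotic response would generally need tens of millimolar, so sucrose is an implausible explanation. Soluble medium components are likewise depleted by the gradient and wash, and I see no particular reason for them to produce a two-cycle difference.

I would report that the heavy fraction gives fourfold higher target expression than the light fraction, since the ΔΔCt difference is −2 and 2² = 4. I would give the eightfold and twofold inductions over PBS alongside it, specifying equal doses of 30 μg/ml for 24 hours.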